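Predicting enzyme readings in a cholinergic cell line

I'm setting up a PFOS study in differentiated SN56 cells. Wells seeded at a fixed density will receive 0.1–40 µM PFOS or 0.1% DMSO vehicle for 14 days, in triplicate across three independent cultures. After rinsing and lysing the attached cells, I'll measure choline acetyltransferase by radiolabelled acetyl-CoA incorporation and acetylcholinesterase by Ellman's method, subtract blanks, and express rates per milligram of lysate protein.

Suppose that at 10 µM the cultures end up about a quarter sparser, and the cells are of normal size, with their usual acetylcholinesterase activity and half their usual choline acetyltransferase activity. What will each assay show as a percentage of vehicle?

Follow the enzymes from the well into the lysate. Cells that detach leave with the medium and rinse, taking both their enzymes and their protein. Secreted acetylcholinesterase and serum cholinesterase also wash away. You therefore collect about 75% of the vehicle protein, 75% of its acetylcholinesterase and 37.5% of its choline acetyltransferase.

Could the missing neurons masquerade as lower cholinergic function? They would in a per-well result, but dividing by protein cancels the loss because the survivors are of normal size. Residual serum or coating protein could spoil that cancellation, although even a tenth of the vehicle protein would lower the ratios by only about 3%.

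In the radiometric assay, newly made acetylcholine could be hydrolysed before extraction. The usual cholinesterase inhibitor, such as eserine, prevents that, so keep it in this reaction and out of the shared lysate used for Ellman's method.

At 10 µM, expect acetylcholinesterase at about 100% of vehicle and choline acetyltransferase at about 50%, both per milligram of protein. The latter reflects a real reduction within the surviving cells.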